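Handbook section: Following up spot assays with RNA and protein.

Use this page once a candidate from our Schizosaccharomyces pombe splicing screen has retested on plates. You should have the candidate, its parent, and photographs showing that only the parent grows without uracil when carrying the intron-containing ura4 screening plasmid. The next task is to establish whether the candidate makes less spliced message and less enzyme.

A colony needs less spliced product than a visible band does. The screening plasmid may therefore give almost no molecular signal in either strain.

1. Prepare variants with branchpoint-to-acceptor distances from about 12 to 30 nucleotides, because each intron needs calibrating. Avoid introducing a closer acceptor, which would take over.
2. Assay all variants in both strains by growth, RT–PCR and immunoblot, since each readout has its own useful range. Add 5-fluoroorotic acid plates to catch mild defects.
3. Choose separately for each assay. This matters most. Plates need a weak variant that supports only the parent. Gels and blots usually need an intermediate one, clearly detectable in the parent and reduced in the candidate, although both may grow.
4. Include the efficient variant to prove detection works. If other lanes are blank in both strains, move to a stronger variant before judging the candidate.
5. Measure the difference by exon-junction quantitative RT–PCR. With near-perfect amplification, calculate 2^(reference Ct − spliced Ct), using a reference transcript from the same plasmid to allow for copy number.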